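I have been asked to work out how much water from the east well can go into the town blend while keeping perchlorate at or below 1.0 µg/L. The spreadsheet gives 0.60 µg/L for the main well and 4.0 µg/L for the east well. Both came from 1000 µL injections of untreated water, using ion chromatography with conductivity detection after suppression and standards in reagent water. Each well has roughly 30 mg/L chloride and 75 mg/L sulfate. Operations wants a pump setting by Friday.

A quick mass balance would allow about 12% east water, when there may be no room for any. At this injection volume, perchlorate rides on the tail of the major anions and loses area. I should expect perhaps 30–50% to go missing near 1 µg/L and around a fifth near 5 µg/L. The main well alone could therefore be at the limit, and good check standards would never tell me.

Those losses are provisional because experience differs between labs, so I need my own recoveries. I will spike comparable perchlorate-free water at 1 and 5 µg/L, inject 1000 µL, and divide each response by that of the matching reagent-water standard. Then I will divide each well's reading by the recovery at its own level. Using the high spike for both would flatter the main well.

With corrected values, the maximum east fraction is (1.0 − main)/(east − main). If the main well reaches 1.0, no blend works. I will hold the pump setting until mass spectrometry or matrix-matched calibration confirms that well.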